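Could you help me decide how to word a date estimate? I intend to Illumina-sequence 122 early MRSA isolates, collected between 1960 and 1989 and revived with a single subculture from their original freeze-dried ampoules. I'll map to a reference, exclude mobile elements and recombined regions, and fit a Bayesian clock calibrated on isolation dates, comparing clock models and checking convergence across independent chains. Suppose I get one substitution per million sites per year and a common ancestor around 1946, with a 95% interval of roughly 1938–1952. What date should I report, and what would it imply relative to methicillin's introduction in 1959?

A clock calibrated on isolation dates assumes that each genome stopped accumulating changes when it was collected. Substitutions arise mainly as bacteria replicate, and freeze-dried cells neither divide nor carry on appreciable metabolism, so an original ampoule preserves the genome essentially as it was when sealed.

Could decades in storage still have added mutations? Your rate corresponds to roughly three substitutions per genome per year, so shifting the date by the seven years between 1952 and 1959 would take something like twenty per genome. Dried cells can sustain some DNA damage, but revival and one subculture should fix few changes, if any. Repeated passage or years in stab culture would be a different matter. With your material, the isolation dates are sound calibration points.

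Report the estimate with its interval, for example: "The most recent common ancestor of the sampled isolates was dated to approximately 1946 (95% credible interval, 1938–1952), at an estimated rate of 1 × 10⁻⁶ substitutions per site per year."

That places the ancestor about 13 years before methicillin's introduction, with a range of 7 to 21 years, so the whole interval precedes 1959. Provided the isolates share the same SCCmec element by descent, the ancestor already carried mecA, and the element was acquired by then or earlier. The implication is that methicillin use favoured the spread of a resistant lineage that already existed.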